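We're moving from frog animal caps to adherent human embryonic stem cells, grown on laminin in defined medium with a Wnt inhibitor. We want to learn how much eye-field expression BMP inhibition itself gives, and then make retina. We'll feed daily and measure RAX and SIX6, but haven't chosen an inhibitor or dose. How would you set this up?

You will be inferring one pathway's contribution from a reagent that may also disturb its neighbors. When both affect the readout, the intended target gets the credit or blame for both. In dendrites, blocking N-type calcium channels can actually raise calcium entry, because it also removes a potassium current that keeps voltage spikes brief.

BMP's neighbor is Activin/Nodal–Smad2. In frog caps, truncated type II BMP receptor can suppress it while only partly blocking BMP, and Noggin can lower both too. Dual blockade promotes retina there, but when sustained in cultures like yours it can repress eye-field genes. Spillover could therefore make BMP inhibition look less useful than it is. The human evidence is thin and laboratories' results are mixed, so test your own line.

Start with a Noggin dilution series, blotting for phospho-Smad1/5/8, phospho-Smad2 and both totals. Choose the greatest BMP suppression that leaves phospho-Smad2 in the control range. If no dose does, try another inhibitor or acknowledge dual inhibition. Then compare control, Noggin, the Activin/Nodal inhibitor SB431542, and both, scoring eye-field transcripts and later retina formation before adopting the combination.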